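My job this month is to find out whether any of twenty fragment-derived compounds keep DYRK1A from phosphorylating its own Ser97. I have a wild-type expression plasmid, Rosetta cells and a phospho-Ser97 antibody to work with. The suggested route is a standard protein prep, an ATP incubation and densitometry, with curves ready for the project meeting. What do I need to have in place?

Above all, I need a protein that will still carry out this reaction in the tube. Ser97 is modified during folding, and wild type off the column gains essentially nothing there with ATP. Could I clear the site with phosphatase? No, the mature enzyme won't refill it. Could I just grow it cold? That lowers the background, but the signal still won't climb, even though the band shifts.

So mutagenesis comes first. Y319E made in the cold does respond, likely because the glutamate substitutes for a phosphotyrosine required earlier. I'll leave Tyr321 alone, as an acidic residue there means aggregation.

I'll use a cold-shock vector and 1 mM IPTG, and book the incubator for 24 hours at 6 °C. The purified, bead-bound mutant gets compound for 30 minutes, BSA for 30, then 100 µM ATP for two hours, all at 37 °C. My curves will plot (compound − no ATP)/(vehicle − no ATP).

I'll present those potencies as provisional and retest the hits on wild type, with compound present from the start of cell-free translation. The Y319E primers get ordered today.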